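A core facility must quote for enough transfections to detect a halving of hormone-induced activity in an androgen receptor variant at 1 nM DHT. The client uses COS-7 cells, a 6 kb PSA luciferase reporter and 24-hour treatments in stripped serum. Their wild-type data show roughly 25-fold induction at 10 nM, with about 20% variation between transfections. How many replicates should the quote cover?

Replicate number depends on the induction available at 1 nM, so derive that first.

Simple binding gives occupancy c/(K + c), for concentration c and dissociation constant K. If light tracked occupancy, taking K = 0.5 nM would predict about 18-fold induction, and a few replicates would suffice.

However, bound receptor must still activate a promoter, which has its own midpoint and steepness:

fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n).

For PSA under these conditions, the EC50 can lie far above K and the slope n can exceed one, leaving only 1- to 2-fold induction at 1 nM.

Suppose it is 1.5. Halving the induced portion gives 1.25, so the difference d is 0.25 and the standard deviation s is about 0.3. For 80% power at two-sided 5% significance, each group needs approximately 16s²/d² replicates, or two dozen. With no induction, no number suffices.

Quote instead for a tandem-element reporter, whose strong response at 1 nM should cut this to a handful. Because experience differs among laboratories, pilot both reporters from 0.1 to 100 nM and finalize the price using the measured 1 nM signal and scatter.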